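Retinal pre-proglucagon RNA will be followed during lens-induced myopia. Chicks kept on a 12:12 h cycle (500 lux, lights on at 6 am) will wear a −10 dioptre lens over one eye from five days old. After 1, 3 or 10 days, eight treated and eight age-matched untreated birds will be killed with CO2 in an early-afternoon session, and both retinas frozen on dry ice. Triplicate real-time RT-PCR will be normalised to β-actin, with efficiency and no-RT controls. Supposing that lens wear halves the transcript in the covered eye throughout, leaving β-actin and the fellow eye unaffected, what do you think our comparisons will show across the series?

The transcript originates in a small population of retinal neurons, chiefly glucagon amacrine cells, and its abundance may vary with age and time of day. Age-matched birds sampled in the same afternoon session share those influences. Whether the peptide is subsequently processed or secreted does not affect the RNA measurement.

At dissection, some expressing cells could be left behind, particularly at the retinal margin, and enlarged myopic eyes might be sampled slightly differently. Hiding a twofold change would require a large, consistent difference in the tissue collected, which is unlikely when whole retinas are removed in the same way.

RNA could then decay between death and freezing, or be lost during extraction and reverse transcription. Brief CO2 exposure and prompt freezing leave little time for selective decay, and general losses affect β-actin too, so they largely cancel. At amplification, the no-RT controls reveal genomic DNA, while the efficiency controls support converting cycles into ratios. With β-actin stable, none of these steps should materially distort the difference.

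Covered retinas should therefore show about half the normalised pre-proglucagon RNA of both fellow and age-matched untreated retinas at 1, 3 and 10 days. This corresponds to a ΔΔCt of about +1 cycle at near-perfect efficiency. Fellow and untreated eyes should be alike, with a ratio near one. Baseline expression may change as the chicks grow, but the proportional reduction should stay roughly constant, already present on day 1 and neither deepening nor recovering by day 10.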